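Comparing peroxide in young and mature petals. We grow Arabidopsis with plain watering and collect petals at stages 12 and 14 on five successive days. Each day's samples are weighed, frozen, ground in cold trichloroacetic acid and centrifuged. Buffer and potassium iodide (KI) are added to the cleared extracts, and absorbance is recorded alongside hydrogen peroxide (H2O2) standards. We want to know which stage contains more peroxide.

1. Confirm when KI was added. Dosing living buds for days can raise petal superoxide, although reports vary and such experiments need checking with stains for both species. Here KI meets only acid extracts, so no living tissue can respond and no superoxide stain is needed.
2. Subtract reagent and extract blanks, because background colour adds absorbance.
3. Convert readings using standards incubated for the same time, because colour develops gradually.
4. Divide each extract's total peroxide by fresh weight to correct for sample size, and compare the stages as usual.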